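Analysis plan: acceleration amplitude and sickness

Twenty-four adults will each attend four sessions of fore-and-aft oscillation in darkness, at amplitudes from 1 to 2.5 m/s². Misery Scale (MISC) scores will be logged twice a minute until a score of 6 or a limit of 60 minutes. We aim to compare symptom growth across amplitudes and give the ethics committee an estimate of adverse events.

Retching and vomiting will be classed as expected events. Either can follow mild nausea within 30 seconds, so stopping at 6 does not justify a negligible risk estimate.

Expected cases equal participants multiplied by risk. Assuming roughly one quarter over four sessions gives six affected people. Consent and cleaning provision will allow for up to half, because the assumption is weakly supported and may not transfer to our population.

Participants will report changes between prompts, and logging will continue through recovery, since ending records at 6 would conceal cases. Rates will be reported per person and per session, with intervals. Zero cases among n people will be reported with an approximate upper bound of 3/n.

We will summarise steady growth as final MISC divided by duration and fit MISC = a·t^b against time t, with b above 1 indicating acceleration. No fit will justify longer exposure.

If piloting shows an unacceptable burden, we will stop at 5 or higher, an unproven precaution that will need continued monitoring.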